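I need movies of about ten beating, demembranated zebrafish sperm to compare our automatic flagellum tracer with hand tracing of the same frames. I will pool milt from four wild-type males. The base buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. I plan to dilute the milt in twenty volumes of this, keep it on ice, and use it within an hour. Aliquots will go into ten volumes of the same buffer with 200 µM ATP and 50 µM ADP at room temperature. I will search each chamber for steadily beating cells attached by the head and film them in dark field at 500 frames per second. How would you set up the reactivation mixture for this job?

Your tracer and your hand tracing will see identical frames, so the mixture only has to supply about ten clearly visible, beating flagella. If it lowers the beat frequency or leaves many cells still, both methods face the same material. Choosing the steadiest cells would bias a study of sperm physiology, but here it simply defines the kind of movie on which you have tested the tracer.

The chemistry covers what an axoneme needs. After mixing, ATP will be about 180 µM, enough to drive dynein at a moderate beat rate, with magnesium in ample excess. EGTA keeps calcium low, DTT protects protein thiols, and this much ADP is compatible with steady beating. At a few tens of beats per second, your camera will capture ten or more frames per cycle. ATP may run down in an old chamber, but each movie takes seconds and a fresh aliquot is easy to prepare.

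Using the same buffer does leave 0.5% NP-40 present during reactivation, when its job of removing membranes is already done. Could that spoil the comparison? A nonionic detergent largely spares the axoneme and its dyneins, although prolonged exposure might extract regulatory proteins or reduce how many heads stick to the glass. Holding the stock on ice for under an hour limits the extraction, and pooled milt contains so many sperm that even a small usable fraction is enough. A serious shortage would also be obvious in the first chamber, so it could not quietly give you a false answer.

The images could mislead if the flagellum left the focal plane and both methods agreed on an incomplete trace. Cells tethered near the glass often beat nearly in plane, though, and you can check while choosing them that the tail stays sharp to its tip.

I would make the mixture exactly as you describe, with the detergent, 200 µM ATP and 50 µM ADP. I cannot predict the fraction that will reactivate, but I am fairly confident you will get your ten movies.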